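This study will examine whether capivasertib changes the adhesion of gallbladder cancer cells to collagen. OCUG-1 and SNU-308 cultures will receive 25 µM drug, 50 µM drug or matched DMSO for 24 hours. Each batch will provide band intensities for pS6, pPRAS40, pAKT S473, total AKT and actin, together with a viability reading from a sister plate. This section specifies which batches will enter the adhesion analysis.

Eligibility will rest on suppression of signaling downstream of AKT. Constant total AKT will not be a condition, because ATP-competitive inhibitors can lower the protein at these doses and this duration. Such a condition could remove effective treatments and might enrich the dataset for poorly inhibited cells.

1. We will first perform three independent pilots for each line and dose, each containing replicate vehicles. These will check that viability is preserved and that pPRAS40 falls along with the less direct marker pS6.

2. Actin will determine loading and sample integrity. Lanes in which all signals weaken will be investigated for insufficient protein, degradation or cell death.

3. Every target will be reported as F = (target/actin after capivasertib) / (target/actin after DMSO). No decision will depend solely on pAKT/total AKT, since protein loss alone raises that ratio.

4. Numerical limits will come from treated pilot values and the spread among vehicles. The extent of AKT loss will be estimated for each line, as no general magnitude is known.

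5. The pilots will define the expected pAKT response. Capivasertib usually produces an increase, but findings with this class vary between laboratories and include decreases. If a predicted increase is absent despite lower pS6, we will examine whether AKT depletion has offset it.

6. The inclusion rule will read: "A batch is eligible when actin is even and F for pS6 is below its limit, with inhibition corroborated by pPRAS40. Decreased total AKT is a recognized drug effect, and neither its presence nor its absence is grounds for exclusion."

7. We will verify that this rule includes treated pilot samples and excludes DMSO replicates scored against each other. It will then be locked before any adhesion data are gathered.

Eligibility will demonstrate pathway inhibition only. Attributing an adhesion change specifically to AKT at these high concentrations will require separate evidence.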